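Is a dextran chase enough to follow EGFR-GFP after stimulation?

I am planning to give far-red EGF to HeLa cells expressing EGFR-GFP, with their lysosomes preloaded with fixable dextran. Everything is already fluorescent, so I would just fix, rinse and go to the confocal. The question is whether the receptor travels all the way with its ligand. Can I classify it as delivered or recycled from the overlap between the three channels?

No, because absent green signal cannot establish recycling. With FcRn-EGFP in HMEC-1 cells given antibody for six hours, fixed dextran-marked lysosomes can show ligand without GFP, despite neutral buffer. Permeabilized cells nevertheless show both in LAMP-1-positive compartments. That is where the contrast is established, but you should not assume EGFR escapes it.

Lingering acid might quench the tag, or dextran might pick out mature lysosomes that have digested it while LAMP-1 also catches earlier compartments. The following procedure has revealed the receptor successfully, though without a comparison using one marker to isolate what the detergent contributes.

At room temperature, give the cells 15 minutes in 3.4% paraformaldehyde and 20 minutes in neutral PBS containing 0.25 mg/mL saponin. Stain with anti-LAMP-1 at 10 μg/mL, followed by a spectrally separate secondary in 0.25 mg/mL saponin. Keep the imaging buffer neutral, and process unstimulated and untransfected cells alongside.

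Measure the overlap of GFP and EGF within the LAMP-1 outlines, and report it as delivery to late endosomes/lysosomes.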